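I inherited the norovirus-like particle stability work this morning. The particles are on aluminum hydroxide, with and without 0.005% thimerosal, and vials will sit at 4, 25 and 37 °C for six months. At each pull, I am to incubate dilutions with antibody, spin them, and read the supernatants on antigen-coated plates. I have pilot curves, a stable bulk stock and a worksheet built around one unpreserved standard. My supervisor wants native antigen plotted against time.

Thimerosal stays dissolved through the spin, so it will meet my plate coating. It can pull down the upper plateau and tilt the curve, perhaps by damaging the coating or antibody. The worksheet would interpret paler wells as surviving antigen, and scaling to day zero might not rescue it.

I therefore need an unstressed reference for each recipe, preservative and all, diluted alongside its samples. I'll fit a four-parameter logistic to each, lock its plateaus and slope for that recipe alone, and plot 100 × reference EC50/sample EC50, using the fitted midpoints.

Could my refrigerated vials serve? They might decay over six months, shrinking the apparent losses. I'll instead formulate references from bulk on each assay day, adding thimerosal at a fixed interval before testing, and read even the refrigerated vials against them.

That extension is untested, and aluminum hydroxide needs verifying too. First I'll check curve shapes, 80–120% recovery of known dilutions and replicate variation within 20%. Since matching masks immediate thimerosal damage, I'll retain the unpreserved arm and run antigen-free placebos.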